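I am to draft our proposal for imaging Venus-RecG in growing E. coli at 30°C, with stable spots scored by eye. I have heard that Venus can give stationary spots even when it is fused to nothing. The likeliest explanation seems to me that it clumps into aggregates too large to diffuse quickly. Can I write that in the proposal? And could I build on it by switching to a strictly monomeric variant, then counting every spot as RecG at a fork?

No to both. The effect itself I can state: in growing E. coli, unfused Venus from the recG or rep promoter produces seemingly stationary, fork-like spots in about 30% of cells, against under 1% without a tag. The spots need neither helicase. Why they look stationary is unsettled, so aggregation is only my guess, and a monomeric variant is not a proven cure. Results also differ between labs, which means I must check the background on our microscope with whichever variant we use.

The comparison I need works without knowing the cause. I will remove the recG coding sequence from the fusion, leave its transcription and translation signals intact, and confirm that the two strains are about equally bright. Both get imaged alongside untagged cells and washed stationary-phase fusion cells in salts, with the same settings and blind scoring in at least three experiments.

The proposal will leave the mechanism open. It will count RecG as fork-bound only if the growing fusion beats both Venus alone and the non-replicating cells by more than replicate variation.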